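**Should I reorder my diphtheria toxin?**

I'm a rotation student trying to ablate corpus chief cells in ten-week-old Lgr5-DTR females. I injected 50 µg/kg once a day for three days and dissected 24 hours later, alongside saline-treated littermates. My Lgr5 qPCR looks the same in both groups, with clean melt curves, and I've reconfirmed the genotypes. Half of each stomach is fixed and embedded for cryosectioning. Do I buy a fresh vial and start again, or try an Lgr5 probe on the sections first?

**Best answer**

Hold off on both, because a successful ablation can give exactly that qPCR result. Lgr5 responds to Wnt signaling, and losing chief cells makes the stroma produce more Rspo3. Over three days, this probably pushes the leftover gland and isthmus cells to make enough Lgr5 to replace the whole deficit. A probe would light up those cells too.

Cut your frozen halves and stain for gastric intrinsic factor (GIF), plus GSII and Ki67. Pick comparable corpus areas with glands cut lengthwise, and count GIF+ cells per gland, keeping a separate tally of GIF/GSII double positives. For each mouse, work out 1 − (its count ÷ the saline mean).

If the bases have lost nearly all their GIF+ cells and the littermates haven't, it worked. Back that up with histology showing missing cells, and look for extra Ki67 nearby. Your existing cDNA should show Gif down and Rspo3 up. If the GIF+ compartment is intact, then troubleshoot the dosing.

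There isn't much evidence on this, and experience varies by lab, so compare staining and qPCR mouse by mouse.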